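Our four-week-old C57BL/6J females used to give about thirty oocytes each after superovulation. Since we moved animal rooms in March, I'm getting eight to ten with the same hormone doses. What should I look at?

Check the new room's light cycle first. A different schedule or faulty timer can put your injections out of step with the females' own LH surge. In order, I'd look at these:

1. Leave a light logger at cage level for 48 hours to catch shifted hours or light at night. With lights on from 07:00 to 19:00, give 5 IU PMSG at about 14:00, give hCG 46 to 48 hours later, and collect 13 to 15 hours after that.
2. Consider whether the hormones changed lot or freezer, or thawed during the move. Make fresh single-use aliquots and store them at -80°C.
3. Weigh the females and compare with old records. Response changes sharply at this age, so slower growth or a different diet matters.
4. Ask about noise, vibration and temperature. Move cages away from doors and machinery, and give new arrivals a week to settle.

At the next collection, look at the ovaries. Many large unruptured follicles point to the hCG or collecting too early, while small, unstimulated ovaries suggest the PMSG or the animals.

If the lighting is right, compare old and fresh hormones in five weight-matched females each. If both groups do poorly, house a batch in another room. Meanwhile, inhibin antiserum with PMSG (HyperOva) usually raises yields considerably in young B6 females.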